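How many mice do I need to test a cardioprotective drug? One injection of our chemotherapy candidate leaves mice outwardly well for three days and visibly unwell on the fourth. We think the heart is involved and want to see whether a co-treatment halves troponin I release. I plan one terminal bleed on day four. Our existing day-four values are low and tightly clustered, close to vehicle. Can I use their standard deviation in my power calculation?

Powering on samples from sick animals is common, but troponin may already have risen and cleared despite persisting damage. Extra mice cannot reveal protection then, and routine histology may miss the injury too. First bleed chemotherapy-only and vehicle groups at about 24 and 48 hours, ideally also at 6–8. Reports conflict on whether the rise ends after 36 hours or continues through 48, so let this pilot check your model. Calculate group size from the mean and standard deviation where troponin is clearly raised, and test protection at those times.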